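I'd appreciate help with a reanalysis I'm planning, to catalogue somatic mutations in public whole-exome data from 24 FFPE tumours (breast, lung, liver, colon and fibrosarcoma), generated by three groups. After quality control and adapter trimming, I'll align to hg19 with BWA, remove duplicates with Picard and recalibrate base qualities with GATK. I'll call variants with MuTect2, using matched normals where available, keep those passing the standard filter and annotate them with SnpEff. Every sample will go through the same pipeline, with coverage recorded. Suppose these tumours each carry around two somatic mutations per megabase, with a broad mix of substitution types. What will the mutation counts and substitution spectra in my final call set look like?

Your counts will probably exceed the true burden, in some samples severalfold or more, and the spectra will be skewed towards C>T/G>A changes at low allele fractions. Tumours without matched normals will be inflated further.

At two mutations per megabase over roughly 30 to 50 callable megabases, you should have about 60 to 100 real mutations per tumour. The question is whether fixation damage can compete with that number, and it easily can. Cytosine deaminates to uracil in FFPE material, and methylated cytosine to thymine, both of which are read as T. If only one position in 100,000 yielded a passing artefact, that would add 300 to 500 calls. The actual load depends on fixation, block age, DNA input and any repair treatment, so it cannot be predicted for each sample.

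Your pipeline removes only some of this. Damaged bases are sequenced with high quality, so recalibration does little, and duplicate removal leaves independently damaged molecules. Matched normals do not share the same lesions. MuTect2 is sensitive to low-fraction variants, and its default filtering does not include the separately learned orientation-bias model. Identical processing will not even things out, because damage varies among blocks and laboratories and could masquerade as differences between tumour types.

Collect F1R2 counts, run LearnReadOrientationModel and supply the result to FilterMutectCalls. Then plot each sample's spectrum by allele fraction and source group. An excess of C>T below roughly 10%, confined to one read-pair orientation, points to damage. Requiring several supporting reads and a minimum allele fraction will help, at the cost of some real subclonal mutations, but avoid discarding all C>T calls, since many are real.

Report the unmatched tumours separately, because rare germline variants can add hundreds of calls even after population filtering. Until these steps are done, treat the output as a list of candidates.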